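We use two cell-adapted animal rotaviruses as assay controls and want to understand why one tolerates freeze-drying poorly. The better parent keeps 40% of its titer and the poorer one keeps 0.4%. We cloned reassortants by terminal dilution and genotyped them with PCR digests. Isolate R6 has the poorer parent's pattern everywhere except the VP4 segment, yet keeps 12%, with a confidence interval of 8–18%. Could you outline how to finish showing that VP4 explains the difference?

Sequence the R6 passage you dried, and repeat the measurement on newly plaque-purified descendants. Terminal dilution does not guarantee one founder, and digests can overlook both a second parental segment and point mutations.

1. Cover all eleven segments in R6 and your own parental stocks. Read the underlying traces or reads, since a consensus hides minorities. Both parental bases recurring along a segment indicate a mixed stock.

2. Work out how much hidden virus would suffice. On a linear scale, the share is (observed − poorer parent)/(better parent − poorer parent). Your lower bound gives (8 − 0.4)/(40 − 0.4), or about 19%. Digests can miss that much, and it is borderline for Sanger sequencing. Test defined parental mixtures for each segment, and keep this explanation open unless you detect clearly smaller shares.

3. Genotype and freeze-dry several descendants separately. A split between fragile and tolerant ones suggests mixture.

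4. Include the reciprocal reassortant and one from a separate cross, because descendants of R6 inherit its mutations.

If tolerance tracks VP4 throughout, accept the assignment. Meanwhile, describe VP4 as implicated, and state that mixture and other mutations have not been ruled out.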